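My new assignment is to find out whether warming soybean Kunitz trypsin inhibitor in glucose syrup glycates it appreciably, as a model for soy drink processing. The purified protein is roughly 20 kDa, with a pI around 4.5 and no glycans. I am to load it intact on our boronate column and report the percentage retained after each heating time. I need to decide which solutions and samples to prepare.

My instinct is to make 250 mM ammonium acetate with magnesium and call everything retained glycated. But this inhibitor resembles another small, acidic protein for which that likely overcounts. Strong buffer and MgCl2 each increase that protein's retention even when it is unstressed. Plain 100 mM cuts the background to a few percent while sacrificing little glycated protein. I will have to find out whether the soy protein does the same.

So my first bottle is magnesium-free 100 mM ammonium acetate at pH 8.6, the lowest strength I can expect to be repeatable. The eluent is that buffer containing 400 mM sorbitol, and the wash is 100 mM acetic acid.

I also need some 250 mM buffer, so that unheated and heated inhibitor can each run twice at each strength. If the unheated protein keeps binding, or heating makes no clear difference, both fractions go for intact mass spectrometry.

An unheated control that barely binds at 250 mM means I stay there. If it takes 100 mM to reach a few percent, with heated protein reliably higher, I will report my glycation estimates from 100 mM.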